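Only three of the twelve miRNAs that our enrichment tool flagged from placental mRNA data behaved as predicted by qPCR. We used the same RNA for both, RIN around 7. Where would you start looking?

I'd start with the predictions. Target enrichment is indirect evidence of miRNA abundance, so three in twelve isn't unusual, and RIN 7 is respectable for placenta. I'd check these in order:

- The hits may reflect background bias. Rerun using only expressed genes, with random sets matched for 3' UTR length and GC content, and drop hits that disappear.
- Confirm the direction, since lower targets predict more miRNA. Targets rising between conditions can indicate less, but targets above background within one profile don't reliably mark a scarcer miRNA than unshifted ones do, so set aside any hits of that kind.
- You may have assayed the wrong family member. Enrichment can't separate miRNAs sharing a seed, and several abundant placental C19MC members share seeds with the miR-302/372 group. Check public placental small RNA data and assay the dominant relatives.
- Cell composition may be driving the mRNA signal. Plot scores against trophoblast, decidual and blood markers, and adjust for those that track, along with gestational age.
- The qPCR may be obscuring real differences. Treat Cq values above about 35 cautiously, and normalise to two or three stable miRNAs rather than U6 alone. If even miR-16 comes up late, check that the extraction retained small RNAs.

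The quickest first step is to sort the nine failures into barely detected, flat and reversed. Barely detected suggests the wrong family member, flat suggests a false hit or too few samples, and a shared shift suggests normalisation. If that leaves it unresolved, small RNA sequencing of the same extracts will tell you more than further individual assays.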